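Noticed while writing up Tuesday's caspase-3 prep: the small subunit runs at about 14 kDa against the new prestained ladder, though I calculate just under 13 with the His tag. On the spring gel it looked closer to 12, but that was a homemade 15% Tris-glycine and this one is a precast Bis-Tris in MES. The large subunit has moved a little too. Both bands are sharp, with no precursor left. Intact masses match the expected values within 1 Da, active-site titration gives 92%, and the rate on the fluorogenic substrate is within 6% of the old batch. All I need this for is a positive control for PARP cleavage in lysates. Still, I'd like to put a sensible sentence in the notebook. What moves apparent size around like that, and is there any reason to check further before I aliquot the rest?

There's no reason to check further, so go ahead and aliquot. Intact mass establishes subunit size far more accurately than a gel, and your titration and rate show that the enzyme is in excellent shape.

You changed both the ladder and the gel system, and either can move an estimate by a kilodalton or two. The dyes on prestained markers alter their migration differently in different buffers, which is why manufacturers often list separate apparent sizes for Tris-glycine and Bis-Tris with MES. Check that you're reading from the MES chart. Small proteins also stray from their calculated size because charge, SDS binding and tags have proportionally larger effects. The large subunit shifting too fits this explanation.

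For the notebook, you could write: "Small subunit runs at about 14 kDa on Bis-Tris/MES (calculated just under 13 kDa; previously about 12 kDa on 15% Tris-glycine), a shift attributed to the different gel system and ladder, as intact masses are within 1 Da of expected, active-site titration is 92% and activity is within 6% of the previous batch."

Snap-freeze single-use aliquots, store them at −80 °C, and add fresh DTT to about 10 mM in the PARP reaction to keep the catalytic cysteine reduced.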